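Stripe assays are meant to reveal which embryonic neurons respond to a guidance protein. A coating that repels one population can leave another evenly scattered, although that second population gathers on stripes made with fivefold more protein. Below threshold, a difference of degree passes for a complete lack of response.

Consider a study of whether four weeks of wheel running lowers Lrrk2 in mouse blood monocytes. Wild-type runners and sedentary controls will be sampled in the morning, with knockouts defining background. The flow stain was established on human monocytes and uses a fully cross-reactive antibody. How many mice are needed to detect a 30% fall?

Sample size presupposes a signal, and a test transferred from a strong responder may give none with a weak one. Mouse monocytes risk being the scattered neurons: cultured mouse macrophages have about a fifth of the human LRRK2 content, probably too little for this stain. Even a large cohort could then suggest that running does nothing.

Unlike the stripes, this calls for strengthening the sample, since switching antibodies adds no protein. Before fixing numbers, order BAC transgenics expressing extra normal mouse Lrrk2 from the native promoter (JAX 012466), whose macrophages reach approximately human levels. Pilot them beside littermates and knockouts. Unless littermates clearly separate, use transgenics in both arms. Calculate group size from the between-mouse variation in knockout-subtracted medians and 30% of that specific signal, and state that the study measures overexpressed protein.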